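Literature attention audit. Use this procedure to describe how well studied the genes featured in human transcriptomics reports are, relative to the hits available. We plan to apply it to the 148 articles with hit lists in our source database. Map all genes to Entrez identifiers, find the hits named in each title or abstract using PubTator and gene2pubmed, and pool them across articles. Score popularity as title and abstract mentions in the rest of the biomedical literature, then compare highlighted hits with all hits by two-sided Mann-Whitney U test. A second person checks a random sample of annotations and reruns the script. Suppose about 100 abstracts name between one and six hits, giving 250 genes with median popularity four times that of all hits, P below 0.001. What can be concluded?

Let's start with what pooling does, since an abstract naming six genes gets six votes and one naming a single gene gets one. Could a few long lists of familiar genes produce our result? We have 250 genes from about 100 abstracts, so no article supplies more than 2.4%, and even ten at the maximum would supply under a quarter. A median resists that sort of minority, making a fourfold shift from a few articles implausible. Genes from one article are somewhat correlated, so our P value may be optimistic, but clusters averaging 2.5 genes are unlikely to overturn it.

Next we ask what the annotation tools do besides finding names. PubTator and gene2pubmed may recognise established genes more readily than obscure ones, which would inflate highlighted popularity. To create this gap, though, they would have to miss a large share of the named hits, mostly obscure ones. That is unlikely with standard human gene symbols, and our second reader would probably notice it in the sampled abstracts.

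Finally, our reference set includes the highlighted genes themselves. They should be a small part of the hit lists, and including them pulls the groups together, so this cannot explain the difference.

We can conclude that, in these reports, hits featured in titles and abstracts are substantially better studied than the available hits overall, with about four times the median literature mentions. That answers the descriptive question. It leaves open whether authors chose them for familiarity, effect size or biological relevance.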